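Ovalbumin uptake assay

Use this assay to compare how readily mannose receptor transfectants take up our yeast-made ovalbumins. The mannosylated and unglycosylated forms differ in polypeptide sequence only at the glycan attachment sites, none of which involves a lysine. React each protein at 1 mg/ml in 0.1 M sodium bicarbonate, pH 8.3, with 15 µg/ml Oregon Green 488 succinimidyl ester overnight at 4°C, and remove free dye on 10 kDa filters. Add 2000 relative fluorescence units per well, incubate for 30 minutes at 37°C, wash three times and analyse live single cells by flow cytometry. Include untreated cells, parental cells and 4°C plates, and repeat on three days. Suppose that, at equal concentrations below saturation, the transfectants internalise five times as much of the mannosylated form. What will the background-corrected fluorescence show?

The proteins are dosed by fluorescence, so if mannose chains hindered labelling, the wells would receive different amounts of protein. There is little room for a large difference, because both forms have the same lysines, the glycans add no reactive amines, and only roughly 1.3 dye molecules are offered per protein, with about twenty lysines available. Shielding a few sites would leave plenty of others.

More importantly, a labelling difference cancels out. Below saturation, cells internalise a fixed fraction of what is offered, so their signal is that fraction multiplied by the fluorescence added. If one form carried 20% less dye per molecule, its wells would receive 25% more protein and the cells would take up 25% more molecules, each correspondingly dimmer. This would fail only if the extra protein pushed the receptor towards saturation, which a modest difference within the linear range will not do.

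The transfectants will therefore show about five times as much background-corrected fluorescence with the mannosylated form as with the unglycosylated form.

For each protein, subtract the matching 4°C value from the 37°C value to remove autofluorescence and surface binding, using untreated cells to confirm the baseline. Calculate the ratio for each day and report the three ratios with their geometric mean. Parental cells should give low, similar signals for both forms, which attributes the preference to the mannose receptor.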